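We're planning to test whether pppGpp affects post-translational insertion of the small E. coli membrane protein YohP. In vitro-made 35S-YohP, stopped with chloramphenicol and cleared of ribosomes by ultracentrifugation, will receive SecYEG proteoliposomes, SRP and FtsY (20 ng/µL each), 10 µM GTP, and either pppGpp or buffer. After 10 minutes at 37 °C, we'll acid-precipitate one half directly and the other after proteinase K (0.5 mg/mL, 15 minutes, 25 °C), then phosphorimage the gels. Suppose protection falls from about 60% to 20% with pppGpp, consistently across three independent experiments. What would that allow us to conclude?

Let's start with what we divide by. Each protected signal is compared with the undigested half of the same reaction, so differences in labelling and input cancel. Precipitation might recover a tiny protein differently after digestion, but that bias should be shared by the buffer and pppGpp reactions. We have also stopped translation and removed ribosomes, so reduced synthesis cannot explain the drop.

Next, could protection mean something other than insertion? SRP can bind YohP, and FtsY binds lipid, so we might imagine a shielded complex that pppGpp disrupts. That error would not cancel. To explain our result, though, it would have to shelter about 40% of all the YohP throughout digestion. We have 500 ng/µL of proteinase K against 20 ng/µL of each factor, and both are accessible, digestible proteins. A reversibly bound peptide is unlikely to survive 15 minutes that way. Some aggregated or spontaneously inserted YohP could contribute to the residual 20%, but there is little reason for that background to respond to pppGpp.

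What else arrives with the nucleotide? It binds magnesium, so it could inhibit indirectly if its concentration approached that of the available magnesium. With submillimolar pppGpp and the usual several millimolar magnesium, that is a small change. Competition with our 10 µM GTP is much more plausible, and would be real inhibition, although its strength depends on the nucleotide ratio.

So we can conclude that pppGpp inhibits post-translational YohP insertion in this reconstituted system, reducing the protected fraction by about two thirds, independently of translation. The SRP and FtsY GTPases are the likely targets, but we haven't shown which is affected, or how strong inhibition would be at cellular GTP levels. A GTP titration would test competition, and reactions lacking proteoliposomes or SRP/FtsY would show how much of the remaining 20% is background.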